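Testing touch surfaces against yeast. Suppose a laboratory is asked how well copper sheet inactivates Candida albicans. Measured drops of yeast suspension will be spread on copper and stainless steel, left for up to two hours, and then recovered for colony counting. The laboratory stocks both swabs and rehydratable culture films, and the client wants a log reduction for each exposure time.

Choose one recovery method before inoculating, and use it for every surface and time being compared. The reason comes from bacteria. With some strains of Pseudomonas aeruginosa and Staphylococcus aureus, Petrifilm pressed onto copper commonly yields several hundred times the count obtained by swabbing, eluting and plating. On steel the two nearly match at high counts, so a steel validation misses the discrepancy. The ratio on copper also shifts too widely to serve as a conversion factor. Whether Candida behaves this way needs checking, and the design should assume that it might.

To see how much the method matters, spread 100 µL of suspension over separate 20 cm² areas of each metal. Sample at matched times by film and by swab, using a fresh area each time and a medium suitable for yeast. For each method, calculate log10(steel count/copper count). Record an empty plate as below detection.

Give this client a reduction for each time by the method chosen in advance, with any results from the second method in their own labelled column.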